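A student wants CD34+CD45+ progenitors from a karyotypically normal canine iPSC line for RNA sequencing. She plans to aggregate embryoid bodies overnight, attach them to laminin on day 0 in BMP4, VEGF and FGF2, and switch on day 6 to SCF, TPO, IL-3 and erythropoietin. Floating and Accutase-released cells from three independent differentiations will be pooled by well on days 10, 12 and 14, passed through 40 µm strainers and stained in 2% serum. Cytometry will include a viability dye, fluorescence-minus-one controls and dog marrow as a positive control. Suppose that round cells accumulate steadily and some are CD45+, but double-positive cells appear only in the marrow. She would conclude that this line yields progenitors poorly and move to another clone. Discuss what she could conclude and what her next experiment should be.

Accumulating round cells, some of them CD45+, suggest that these cultures are making blood, and blood cells must have come from precursors. The question is why none were caught carrying both markers.

A failed stain is unlikely, since dog marrow shows that the antibodies work and the fluorescence-minus-one controls set the gates. Accutase could trim an epitope that untreated marrow retains, but it usually spares CD34, and the floating cells need never meet the enzyme. The strainers could remove undissociated clusters, although single progenitors of roughly 10 µm will pass easily. Neither loss readily explains a complete absence.

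Timing is the stronger concern. Cells emerging from haemogenic endothelium generally express CD34 first, gain CD45, and then lose CD34 as they mature. That overlap may last only a few days, as a rough estimate. SCF, IL-3 and erythropoietin drive proliferation and maturation from day 6, yet she first looks four days later. The schedule resembles one for human cells, and dogs, with a gestation of about nine weeks, may progress sooner. Meanwhile, descendants dividing roughly daily would multiply sixteenfold in four days, diluting any remaining progenitors in a pool that also contains the adherent layer. Marrow replenishes its progenitors continuously, so it cannot validate her sampling dates. An early wave that has already passed would give exactly this result, and another clone could then appear to fail in the same way.

She can conclude only that double-positive cells were undetectable in pooled harvests on days 10 to 14. I am fairly confident that discarding the line is premature, and moderately confident that timing is the explanation. She should keep this clone and sample daily from about day 4 through day 10, staining floating and adherent fractions separately. Alongside that, she should plate those harvests in a colony assay, which detects progenitors regardless of CD34 staining. An early peak would set her sequencing day, whereas consistently poor results in both assays would justify changing clones.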